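When you order a dye-labeled guide for live RNA imaging with catalytically dead Cas13 (dCas13), the end that carries the dye can decide whether you see your RNA at all. With dPspCas13b in zebrafish embryos, Cy3 on the guide's 3′ end, which is the direct repeat, abolishes RNA labeling. The same guide works unmodified, and works with Cy3 on its 5′ spacer end. Putting the dye on whichever end is convenient can therefore make a good spacer look useless. Be alert whenever an order places a modification on the repeat.

A possible explanation is that the dye changes the guide's structure so that the protein no longer recognizes it.

For dPspCas13b, order a synthetic guide with Cy3, 2′-O-methyl 3′-phosphorothioate (MS), or both on the 5′ spacer end, and keep the dye off the repeat. All three designs give better signal-to-noise than an unmodified, in vitro transcribed guide. The modifications possibly slow degradation, although the gain could instead come from chemical synthesis itself. A workable dose is about 1 nL of 5.6 µM protein (0.9 ng) with 8.4 µM guide, injected at the one-cell stage. Cy3 guides also produce nonspecific cytoplasmic spots, so a Cy3 spot alone does not identify your RNA.

Do not copy "5′" to another Cas13 without locating its spacer. RfxCas13d guides run the other way, so for dRfxCas13d use a synthetic guide with MS on the 3′ spacer end. It also needs more protein, about 7 ng per embryo. Try spacer-modified synthetic guides before rejecting an ortholog, because both dRfxCas13d and dPguCas13b label a reporter RNA with them but miss it with unmodified transcribed guides.

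With spacer-modified guides, dPspCas13b and dRfxCas13d also label endogenous transcripts that carry many repeated target sites. Labeling is not guaranteed. Efficiency varies with the spacer, so screen several, and dPguCas13b can fail on an endogenous transcript despite working on a reporter.

The repeat-end failure is established for Cy3 on one dPspCas13b guide. Whether it extends to other dyes, MS alone, other orthologs, other organisms or knockdown is uncertain, so do not assume that a modified repeat is safe there. In those settings, including any dye-labeled RfxCas13d guide, compare a spacer-modified guide with your usual design and an unmodified guide, using one spacer and equal doses. For imaging, compare signal-to-noise in the protein's fluorescence channel and confirm the spots by single-molecule FISH.

Make the spacer-modified guide with a native repeat your first candidate in that pilot. For dPspCas13b imaging in embryos, simply order the dye on the 5′ spacer end.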